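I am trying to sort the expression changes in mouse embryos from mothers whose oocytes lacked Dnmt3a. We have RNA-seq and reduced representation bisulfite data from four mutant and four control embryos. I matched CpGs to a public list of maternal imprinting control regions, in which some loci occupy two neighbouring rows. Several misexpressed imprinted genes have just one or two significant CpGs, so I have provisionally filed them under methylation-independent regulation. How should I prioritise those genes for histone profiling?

The loci with two neighbouring rows catch my eye. Those rows may be pieces of one differentially methylated region, and your sequenced fragments may lie mostly between them. Single rows can also stop short. Your matching step could therefore have removed nearly all the evidence at a well-covered locus, and one or two significant CpGs cannot tell you that an imprint survived. Revisit the classification before ordering antibodies.

Return to the unfiltered calls and test the whole genome. Use CpGs with 20 or more reads in all eight embryos, and call changes of at least 25 percentage points at q ≤ 0.01.

Next, draw each locus with 1–2 kb of flanking sequence, showing nonsignificant sites too. Tally tested and hypomethylated CpGs within the rows, between them and outside them. The signature you want is roughly 50% methylation in controls and very little in mutants. Your maternal-only design helps, because the embryos can still methylate other DNA themselves.

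Fuse rows when the intervening sites carry that signature. Where an adjoining run carries it across replicates, shift the edge to the run's final CpG. Stop when either signature or coverage gives out. A fixed margin would dilute the result with ordinary DNA.

Lock these coordinates for all embryos. Compute 100 × methylated reads / total reads per CpG, and average every adequately covered site regardless of significance. List each change with old and new scores and CpG counts. Controls should stay near 50%, and the added sites should resemble those at well-annotated regions.

Now reclassify. Genes whose control region has lost methylation already have a likely explanation. Genes with no usable coverage, even nearby, remain unresolved. Prioritise those with well-covered, retained methylation. Your new edges are working boundaries chosen from the same embryos, so confirm decisive ones in another litter.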